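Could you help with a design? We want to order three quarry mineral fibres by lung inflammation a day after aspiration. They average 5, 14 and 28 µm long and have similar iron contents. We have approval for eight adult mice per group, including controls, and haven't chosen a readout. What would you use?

Start by asking what each way of sampling leaves out. If it omits an unusual region, and omits more in some groups, the comparison tilts. Dissected retinas, for example, lose varying amounts of their sparse margin, so their cell densities can differ through trimming alone.

The customary readout for you is lavage granulocytes, and the omitted region may be the most inflamed one. Congested lung possibly returns few cells. Whatever the reason, long mineral fibres can score deceptively low, and your worst sample could land in second place.

I'd pair counts with histology of unlavaged tissue at the same time point. With so few mice, consider tying off one lung for fixation in 10% formalin and lavaging the other with a reduced volume, recording recovery. Lesions are patchy, so section every available lobe and score blind. Accept an order where both readouts support it. Where damage is severe but the count modest, report that fibre as tied or unresolved, without applying a correction factor.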